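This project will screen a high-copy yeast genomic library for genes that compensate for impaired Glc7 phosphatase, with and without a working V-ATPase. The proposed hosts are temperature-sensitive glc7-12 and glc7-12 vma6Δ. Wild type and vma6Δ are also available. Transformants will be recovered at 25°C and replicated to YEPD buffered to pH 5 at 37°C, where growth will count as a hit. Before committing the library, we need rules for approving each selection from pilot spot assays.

**Rationale.** The proposed selection is expected to fail for the glc7-12 single mutant. YEPD buffered to pH 5 suppresses this allele, as it does rsp5-1, so even empty-vector transformants should grow at 37°C and be counted as hits. The double mutant should grow very poorly there, making it a plausible host. Because the evidence is qualitative and limited to two alleles, the pilot will decide the final conditions.

**Step 1.** We will spot glc7-12 and wild type at 25°C and 37°C on unbuffered YEPD and on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. Mutant growth at 37°C confined to buffered plates will be classed as suppression. Growth on both will trigger strain and incubator checks.

**Step 2.** All four genotypes will be compared on shared pH 5 plates at both temperatures, using independent spores isolated at 25°C. Poor growth at pH 7.5 will confirm the vma phenotype. We expect the double mutant to resemble vma6Δ at 25°C.

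**Step 3.** Fitness will be normalized to wild type on each plate. A double-mutant value consistently below the product of the single-mutant values will be scored as a negative interaction.

**Step 4.** A selection will be approved only if the empty-vector host grows very poorly under it. We anticipate using unbuffered YEPD at 37°C for glc7-12 and pH 5 YEPD at 37°C for the double mutant.

**Step 5.** Candidate plasmids will be recovered and retested beside empty vector. Plasmids carrying VMA6 should rescue the double mutant simply by restoring the suppressed single-mutant state, and will be set aside. Differences between the hit lists will not be attributed to V-ATPase status alone, since the media also differ.

**Step 6.** Any claim that a hit restores a particular Glc7 function will require a separate assay, because growth does not establish that every function has recovered.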